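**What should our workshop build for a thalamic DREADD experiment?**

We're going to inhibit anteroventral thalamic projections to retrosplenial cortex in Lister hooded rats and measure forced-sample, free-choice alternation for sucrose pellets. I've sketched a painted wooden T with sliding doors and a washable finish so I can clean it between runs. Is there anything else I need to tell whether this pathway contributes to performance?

**Best answer:** Ask for four matching arms on a turntable. Partly silenced rats may alternate normally by recognizing wood grain or paint flaws, which washing leaves behind.

Test both stationary and rotated trials, giving four or more drug-free rotation sessions beforehand. After the sample, pick up the rat and rotate by an unpredictable quarter or half turn, either way, so that nothing on the maze predicts food. The fourth arm lets you restart from the same spot in the room, with the opposite arm blocked. Reward the side of the room the rat hasn't just visited.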